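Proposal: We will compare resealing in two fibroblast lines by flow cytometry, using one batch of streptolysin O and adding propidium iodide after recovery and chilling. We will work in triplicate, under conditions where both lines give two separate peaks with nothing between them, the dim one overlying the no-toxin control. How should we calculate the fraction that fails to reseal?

Review: Dye entering cells that later reseal would be the usual concern, but you stain only afterwards.

Any two-way split also risks putting weak positives among the negatives. In this assay, incompletely repaired cells can shift the dim peak rightward while staying below the valley, so that a partial defect goes uncounted. Reports of this are mixed, and each system should be checked against its no-toxin histogram.

Your conditions already meet that check. The error requires faintly stained cells, and an unshifted dim peak with no intermediates means that repair is effectively all-or-none. A tighter gate would count the same cells. Put the gate in the valley, keep it fixed, and report the percentage above it, corrected for the no-toxin background.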